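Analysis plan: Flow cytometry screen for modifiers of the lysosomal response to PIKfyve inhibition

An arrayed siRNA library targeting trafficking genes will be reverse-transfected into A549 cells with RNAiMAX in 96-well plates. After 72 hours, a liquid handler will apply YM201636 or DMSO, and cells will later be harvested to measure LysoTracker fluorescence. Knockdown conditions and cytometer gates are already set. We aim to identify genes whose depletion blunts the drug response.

The handler will perform at least three wash cycles with warm, drug-free complete medium in every well before dispensing treatment. Wells will stay wet throughout, and drug will be prepared in fresh medium using clean tips and reservoirs. A single automated exchange leaves residual liquid containing transfection reagent, with which YM201636 can precipitate. Uneven drug loss would create false hits that normalisation could not separate from real ones. The three-day interval is not known to remove this risk.

Dose and duration will be established in washed A549 cells. Each plate will carry mock-transfected and untransfected wells fed from the same drug reservoir. Because cytometry will not reveal precipitate left in the plate, wells will be examined microscopically after dosing and before harvest, alongside transfected DMSO wells. Visible vacuoles will not suffice for acceptance, as a fraction of the intended dose can produce them.

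Three cycles is a working precaution drawn from bench observation. Plates with new particles or a reduced mock response will therefore be rerun with more cycles at the same concentration. On accepted plates, each gene's drug-to-DMSO fluorescence ratio will be compared with that of non-targeting controls.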